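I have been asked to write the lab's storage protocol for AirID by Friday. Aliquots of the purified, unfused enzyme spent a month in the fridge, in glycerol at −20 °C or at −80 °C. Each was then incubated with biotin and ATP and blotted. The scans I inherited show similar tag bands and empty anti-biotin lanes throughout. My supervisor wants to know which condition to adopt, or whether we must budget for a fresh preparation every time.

The usual approach would be to rank the conditions by biotin signal on the enzyme, but free AirID gives no detectable signal there even when it is active. That shortcut belongs to BioID and TurboID. Following it, I could commit us to endless purifications when all three stocks might be fine. A labelled AirID–bait fusion would be no fair reference either, because fusions can pick up biotin where the free enzyme does not.

So I have no stability data yet. I need to measure labelling of a separate protein.

I will give equal amounts of each stock the same biotin, ATP and AviTag substrate, picking one that migrates far from AirID. Fresh enzyme will be my reference, and a tube without enzyme my blank. I will sample several times so that I can compare substrate bands before they plateau, then subtract the blank and express each signal relative to fresh enzyme.

I will recommend whichever condition retains the most activity. If even fresh enzyme fails, I will check the reagents first. The protocol should also say that this verifies catalysis only, and that bait fusions need testing against a known partner.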